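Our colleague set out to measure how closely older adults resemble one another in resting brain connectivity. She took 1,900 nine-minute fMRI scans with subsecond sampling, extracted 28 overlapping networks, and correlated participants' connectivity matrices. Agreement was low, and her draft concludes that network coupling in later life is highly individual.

That conclusion is premature. With 28 modes, distinct subcomponents share one time course, probably creating spurious differences between people. She should rerun using stochastic PROFUMO with 100–150 modes, which adds overlapping subcomponents alongside the broad networks. Partial correlations should become sparser and agree far better.

She must first confirm that the extra modes contain real signal. Classic PROFUMO may keep only about 40, and even the stochastic version may need modest, uniform smoothing and no subject-level SVD. Any improvement should also be checked using time courses estimated without the group prior.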